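A crop scientist would naturally assume that either face of a wheat leaf gives the same water estimate. Yet some reflectance indices make the lower face seem wetter, probably because tissue structure and dry matter influence the wavelengths being compared.

A psychologist might equally assume that people who benefit most from a distractor's predictable position have learned it best. Some are simply more distractible, and have more room to improve. Their apparent learning then correlates with whatever distractibility correlates with.

Each number rewards a trait that nobody intended to measure.

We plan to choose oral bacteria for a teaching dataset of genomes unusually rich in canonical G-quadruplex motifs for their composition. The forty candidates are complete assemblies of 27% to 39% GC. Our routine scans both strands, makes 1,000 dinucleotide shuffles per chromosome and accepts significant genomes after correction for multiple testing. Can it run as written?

This score has an unintended contributor as well. Like leaf structure or distractibility, regional crowding of guanine raises it, because crowded guanines readily form motifs by luck. The shuffled chromosomes lack that crowding. Our supposed examples of enrichment could mostly be examples of patchy DNA.

Change the acceptance test first. At low GC, apparent excesses commonly belong to G-rich neighbourhoods a kilobase or more wide, and most fail against controls that keep those neighbourhoods. Confine each dinucleotide shuffle to a 1-kb window, and join the windows in their original order before counting. Admit a genome only if it stands out from about 1,000 of these controls, and record whether it also passes with 200-bp windows.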